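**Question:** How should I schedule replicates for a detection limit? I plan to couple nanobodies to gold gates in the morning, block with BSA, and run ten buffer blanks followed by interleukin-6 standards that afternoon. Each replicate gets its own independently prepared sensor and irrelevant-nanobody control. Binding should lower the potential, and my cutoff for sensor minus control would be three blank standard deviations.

**Best answer:** Pseudoreplication would be the obvious worry, but independent pairs dispose of it.

However, you fix your zero before applying something that could move it, and replication never averages away a displaced reference. Tendon researchers meet this when glycation shortens collagen's starting spacing, making an ordinary final spacing look like extra stretch. If your standards push the control upward, differences will cross the cutoff too early and flatter your detection limit.

Blocked nanobody gates can shift after touching protein, even protein that washes off. The reason is unknown, and ten buffer blanks won't expose it. Make this a two-day job, with every gate spending the night at 4 °C in 10 nM lysozyme in 1× PBS. Budget spares to verify flat controls and preserved binding across your standards. Then judge each sensor's own shift against a cutoff three standard deviations below the mean shift of protein-exposed controls.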